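A geneticist who finds little editing of a plasmid injected into zebrafish embryos naturally assumes that the Cas9 guide is poor. Yet whole-embryo DNA can make a good guide look inactive, probably because unedited plasmid in the cytoplasm swamps the edited copies in nuclei.

A biochemist feeding carbon-13 acetate to trypanosome parasites meets something similar. Their total fatty acids appear unlabelled although synthesis is active, probably because the new molecules join a large pool partly taken from serum. In each case, an unchanged majority conceals an active fraction.

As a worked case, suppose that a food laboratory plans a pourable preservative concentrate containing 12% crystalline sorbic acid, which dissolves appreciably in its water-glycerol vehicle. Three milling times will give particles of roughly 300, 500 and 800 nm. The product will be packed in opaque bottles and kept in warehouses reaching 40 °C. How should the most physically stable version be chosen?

A routine average from dynamic light scattering could be governed by the surviving fine material, which corresponds to the cytoplasmic plasmid or the old fat. A few growing crystals could go unreported, making a deteriorating concentrate look sound. They might even settle out of the sample, so they must be sought directly.

Concentrated drug nanosuspensions can contain micron-sized needles despite acceptable light-scattering size, polydispersity, zeta potential and redispersibility. Separately, solubility rises as particles shrink, which probably explains why the finest can fare worst in warmth. For sorbic acid this remains a suspicion, which microscopy should settle. View each undiluted, redispersed batch at 200× and 500×, failing any with needles over 2 µm. Seal the others for ten days at room temperature and 40 °C, look again, and rank only those still free of needles.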